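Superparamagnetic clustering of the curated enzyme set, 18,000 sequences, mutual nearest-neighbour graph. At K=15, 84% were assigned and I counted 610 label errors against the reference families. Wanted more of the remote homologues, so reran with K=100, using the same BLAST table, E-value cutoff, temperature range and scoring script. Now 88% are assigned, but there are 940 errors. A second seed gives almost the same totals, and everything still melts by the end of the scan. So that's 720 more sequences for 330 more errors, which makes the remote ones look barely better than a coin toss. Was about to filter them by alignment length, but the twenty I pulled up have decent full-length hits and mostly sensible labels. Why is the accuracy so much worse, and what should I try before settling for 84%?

My best bet is that most of the extra errors are among sequences you'd already assigned. The 330 and 720 are net changes, and raising K rewires the whole graph. At K=100, members of small families can become mutual neighbours of related families. If two merge and you score by majority label, the entire smaller family becomes wrong. That would fit your twenty sensible recruits, so hold off on the length filter.

To check, join the runs by sequence ID and cross-tabulate correct, wrong and unassigned. The 330 equals the change in errors among sequences assigned both times, plus errors among newcomers, minus former errors among any that dropped out. Then group the right-to-wrong flips by reference family.

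If whole families flipped together, follow them up the temperature scan. Changing K shifts the transitions, so they may separate at a higher temperature. Use finer steps there and select clusters by their own stability ranges. If they never separate, inspect the connecting edges for multidomain bridges, and try requiring 70% coverage of both sequences. Also check whether they are really one homologous group that the reference splits by function.

If the errors do fall mainly among the newcomers, your twenty were unrepresentative. Compare right and wrong recruits by coverage and by the score margin over the next-best family, and filter on whichever separates them. More seeds are unlikely to help.

For the next attempt, I'd raise K in stages, so remote sequences gain links without disturbing established families:

1. Cluster at K=2 and take the leaf clusters, those that melt without splitting into subclusters of three or more, at whatever temperature they occur.

2. Freeze those assignments and replace each leaf with the member having the smallest summed distance to the others.

3. Cluster these representatives with all unassigned sequences at K=6, then repeat at 20, 64 and all neighbours. Representatives keep their earliest assignment.

Freezing preserves early mistakes too, so compare coverage and error rate with K=15 at each stage, and stop when the additions become too inaccurate.

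Alternatively, freeze the K=15 clusters and recruit with an HMM per cluster. Start with an E-value below 1e-5, 70% profile coverage and a clear lead over the runner-up, tuning on part of the reference set and scoring on the rest. If you need a single K, try 25, 40 and 60, scoring original and new members separately, since the same damage can occur there.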